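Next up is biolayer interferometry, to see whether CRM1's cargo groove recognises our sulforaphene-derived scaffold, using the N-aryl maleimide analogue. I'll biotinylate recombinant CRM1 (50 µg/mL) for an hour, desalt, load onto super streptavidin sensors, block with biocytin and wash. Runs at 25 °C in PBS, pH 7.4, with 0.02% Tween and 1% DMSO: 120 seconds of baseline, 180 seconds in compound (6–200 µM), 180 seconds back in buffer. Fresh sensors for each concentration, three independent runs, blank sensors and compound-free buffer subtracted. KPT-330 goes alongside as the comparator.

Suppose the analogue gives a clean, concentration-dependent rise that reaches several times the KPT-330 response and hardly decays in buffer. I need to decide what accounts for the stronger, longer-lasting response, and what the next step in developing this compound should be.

Biolayer interferometry reports material accumulating on the sensor, without identifying where it attaches. KPT-330 is a tempered electrophile that relies on groove recognition to form a slowly reversible bond with Cys528. An N-aryl maleimide reacts with almost any accessible thiol at pH 7.4, and CRM1 has many cysteines, which ordinary amine-directed biotinylation leaves free.

The main concern is therefore indiscriminate alkylation. Maleimides react with exposed thiols at roughly 100 to 1,000 per molar per second or faster. At 200 µM that means half-times of seconds to tens of seconds, well within the association step, with less complete labelling at 6 µM. This alone predicts a clean, concentration-dependent rise with almost no decay. Blank subtraction cannot remove it, because streptavidin has no cysteines and the reference sensor offers nothing comparable to react with.

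The amplitude points the same way. KPT-330 is about 440 Da, so an analogue of similar mass occupying the same single site should give a similar maximum response, however tightly it binds. Incomplete KPT-330 occupancy after 180 seconds could explain some of the gap, but if its response is approaching saturation, several times that signal implies several adducts per protein, possibly with structural disturbance.

The likeliest explanation is covalent modification of multiple CRM1 cysteines. Cys528 may be among them, but these traces establish neither groove recognition nor superior affinity, and a fitted dissociation constant would be meaningless.

The next step is a specificity test before any optimisation. Wild-type CRM1 should be compared with C528S or leptomycin B-blocked protein, alongside an unrelated thiol-bearing protein and plain N-phenylmaleimide, with mass spectrometry to count and locate adducts. Most of the signal will probably survive loss of the groove site. If so, the maleimide should be replaced with a milder electrophile, and the scaffold advanced only if it shows groove-dependent binding and displaces an export-signal peptide.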